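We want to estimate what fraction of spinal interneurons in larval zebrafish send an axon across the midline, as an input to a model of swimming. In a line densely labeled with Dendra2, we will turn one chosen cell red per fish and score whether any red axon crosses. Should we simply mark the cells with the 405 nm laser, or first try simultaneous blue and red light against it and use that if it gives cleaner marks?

Each score counts axons from every converted cell. Since 405 nm light can convert cells at other depths, a neighbor's crossing axon can make a noncrossing target score positive. Such errors only raise the fraction fed to the model.

The estimate therefore needs lone red cells, so take the second option. Simultaneous 473 nm (2–4 µW) and 635 nm (1–2 mW) light through a 60x NA 1.30 silicone objective can provide them. Keep targets shallow, since the zone thickens with depth. Compare side views at equal, unsaturated red brightness, and switch if only the two beams leave neighbors unmarked.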